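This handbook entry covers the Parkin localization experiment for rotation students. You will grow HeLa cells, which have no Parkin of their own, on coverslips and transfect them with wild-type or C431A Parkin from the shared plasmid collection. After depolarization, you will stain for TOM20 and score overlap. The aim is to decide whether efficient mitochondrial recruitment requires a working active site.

1. Choose plasmids tagged with HA alone or EGFP, and avoid GST and Ash. This choice matters most. Parkin normally boosts its recruitment by depositing ubiquitin for PINK1 to phosphorylate. GST and Ash let C431A accumulate without that boost, through phospho-ubiquitin binding and most likely with help from tag self-association.
2. Give 10 μM valinomycin for 3 hours, and give parallel coverslips DMSO to establish the baseline.
3. Score cells of similar brightness so that expression is comparable. Expect the mutant to be recruited less well than wild type.
4. Test any other tag against HA, using both Parkin forms, because being monomeric does not guarantee safety. Reject it if its mutant clearly outperforms HA-C431A. Accept it if both mutants do poorly and both wild types do well. Troubleshoot if a wild type fails or HA-C431A equals wild type.
5. Reserve Ash-C431A for imaging Azami-Green-tagged E2 enzymes, because it traps their transient binding. Draw your conclusion about catalysis from the HA or EGFP coverslips.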